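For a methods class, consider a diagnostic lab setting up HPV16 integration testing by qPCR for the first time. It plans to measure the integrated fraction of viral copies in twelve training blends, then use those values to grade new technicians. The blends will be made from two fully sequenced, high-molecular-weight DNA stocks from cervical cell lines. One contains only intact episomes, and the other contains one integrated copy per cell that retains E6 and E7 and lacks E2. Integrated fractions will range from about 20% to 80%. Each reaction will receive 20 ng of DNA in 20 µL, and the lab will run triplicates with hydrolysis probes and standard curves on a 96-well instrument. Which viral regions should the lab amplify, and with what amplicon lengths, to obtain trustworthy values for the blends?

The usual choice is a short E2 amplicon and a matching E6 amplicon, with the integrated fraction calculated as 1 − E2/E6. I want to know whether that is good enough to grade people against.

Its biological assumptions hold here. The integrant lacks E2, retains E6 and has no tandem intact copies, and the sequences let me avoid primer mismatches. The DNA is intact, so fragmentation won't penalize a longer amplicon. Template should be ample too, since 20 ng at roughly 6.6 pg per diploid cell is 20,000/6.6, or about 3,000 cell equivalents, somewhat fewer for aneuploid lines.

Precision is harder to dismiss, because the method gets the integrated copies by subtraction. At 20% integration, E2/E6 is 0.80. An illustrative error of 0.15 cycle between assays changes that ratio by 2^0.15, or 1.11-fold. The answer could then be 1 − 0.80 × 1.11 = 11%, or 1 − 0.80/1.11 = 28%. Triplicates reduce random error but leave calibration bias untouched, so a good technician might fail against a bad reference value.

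Does that bias have to be there, though? The episomal stock contains only intact genomes, so it carries exactly one E2 for every E6. If I build both standard curves from the same dilutions of that stock, any error in its concentration cancels in the ratio, and each curve accounts for its own assay's efficiency. What remains is mostly random scatter, which replication does reduce.

Would more regions or longer products reveal anything further? They could help find an unknown disruption, but the only integrant in these blends is already known to lack E2. Every integrated copy therefore contributes E6 alone, and every episome contributes both targets.

I would amplify one segment of E2 lying wholly inside the deletion and one segment of E6 identical in both stocks, each about 100 base pairs long, and report 1 − E2/E6. Besides using that shared standard, I would average a few independent runs to assign each blend's value and set the grading tolerance from their spread. I am confident that these two short amplicons suffice, and I expect uncertainty of several percentage points, greatest in the blends near 20%.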